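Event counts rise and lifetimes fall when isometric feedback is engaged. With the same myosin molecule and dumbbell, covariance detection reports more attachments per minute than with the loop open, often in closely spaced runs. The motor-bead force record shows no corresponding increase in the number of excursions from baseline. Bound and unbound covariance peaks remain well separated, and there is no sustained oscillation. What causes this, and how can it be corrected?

Most likely, the detector is splitting single attachments into several events. Under feedback, covariance can rise for a few milliseconds while myosin remains bound. The cause is uncertain, but a conformational change or feedback correction may move both beads together. This gives more events and shorter lifetimes without extra force excursions, even in a stable loop.

To check, overlay the detected events on the covariance, motor-bead force and trap command. Splitting appears as several events within one force excursion. True detachment should let the force relax toward baseline, although near-zero load or rebinding faster than the loop responds could conceal this.

- Use separate binding and release thresholds, near the bound and unbound peaks measured with feedback on. Spikes can still cross both.
- Merge events only when the gap is shorter than twice the covariance window and motor-bead force does not return to baseline. Duration alone would merge real rebindings. This limit is a working rule, so vary it and compare fits.
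- Only then discard short events and measure lifetimes and forces, since early fragments have their baselines measured under load.
- If splitting persists, try halving the gain, checking that force still settles well within a typical attachment.

If the runs remain after merging, suspect rapid rebinding or a second head, and try sparser or single-headed myosin.

Your existing recordings can probably be reanalyzed. Check the new rules on open-loop data, where counts should barely change (though the force test is weaker there), and aim for one event per force excursion. Don't tune until the lifetimes match, because load really does alter detachment.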